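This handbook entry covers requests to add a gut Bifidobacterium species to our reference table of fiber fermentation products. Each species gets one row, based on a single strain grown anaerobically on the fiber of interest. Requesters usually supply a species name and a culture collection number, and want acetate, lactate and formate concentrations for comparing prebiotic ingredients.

1. Inspect that exact strain's pathway genes for stops, frameshifts and truncations, because broken genes still produce search hits.
2. Confirm secretion in triplicate against uninoculated medium, because growth alone cannot establish pathway function.
3. Reserve type status for ties, because type strains can mislead. Gardnerella vaginalis ATCC 14018, for example, has a prematurely terminated pyruvate formate-lyase gene and yields no detectable formate. UPII 315-A, like other Gardnerella, releases formate that another vaginal anaerobe can consume. A row based on that type strain would omit this nutrient.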